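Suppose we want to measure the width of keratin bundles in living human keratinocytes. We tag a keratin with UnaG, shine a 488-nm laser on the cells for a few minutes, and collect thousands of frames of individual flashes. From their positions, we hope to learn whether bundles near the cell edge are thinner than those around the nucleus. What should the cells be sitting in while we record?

Most of you will say something well aerated. But think about what ends a flash. Mainly, the bilirubin inside UnaG gets photo-oxidized. A new flash begins when another bilirubin binds. So take away oxygen, supply bilirubin, and the blinking carries on. Isolated UnaG then takes about five times longer to go dark, and in fixed cells each molecule is brighter. We can't yet put a number on that for living cells.

Here is what you mix. Start with high-glucose DMEM, free of phenol red, with 75 mM HEPES at pH 8 and 2% w/v glucose. Add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin.

Won't that kill the cells? Cos7 cells in it are alive more than 3 hours after up to 15 minutes at 300 W/cm², while prolonged exposure without protection immobilizes them. Keratinocytes might respond differently, so follow their movement, shape and viability after imaging, beside unlit cells in this medium and their usual one. Provided they tolerate it, we measure our bundles with the scavenger in.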